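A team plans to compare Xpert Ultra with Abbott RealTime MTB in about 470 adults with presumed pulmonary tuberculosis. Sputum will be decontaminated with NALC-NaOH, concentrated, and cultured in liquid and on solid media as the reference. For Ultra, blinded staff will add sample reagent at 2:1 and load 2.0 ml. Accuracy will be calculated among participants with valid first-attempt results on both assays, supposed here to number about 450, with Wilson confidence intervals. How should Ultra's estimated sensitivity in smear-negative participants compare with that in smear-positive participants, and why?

Ultra's sensitivity should be clearly lower in smear-negative participants, roughly 70–85% of culture-positive cases, against about 98–100% in smear-positive participants.

The reason is bacillary load. A positive smear needs roughly 5,000–10,000 bacilli per ml, whereas Ultra's detection limit is in the tens per ml, so smear-positive specimens almost always contain ample target. Ultra's multicopy targets, IS6110 and IS1081, let it detect most smear-negative cases too. However, some of these specimens contain so few organisms that the tested aliquot holds too little DNA, while liquid culture can still grow a handful of viable bacilli.

Could excluding invalid first attempts distort the comparison? Only about 20 of 470 participants are lost, probably including just a few with tuberculosis, which is too few to plausibly create or erase a gap of this size.

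The smear-negative estimate should also have the wider Wilson interval, because it lies further from 100% and will probably rest on fewer culture-positive cases.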